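An embryologist who grafts cells with a silenced gene into a jellyfish embryo, and sees their neighbours turn, naturally credits the silencing. Yet a badly seated graft can turn them by itself, probably through strain or altered adhesion. Only well-seated grafts, compared with matched control grafts, test the gene.

Likewise, a protein overproduced in a fly's clock cells can shift activity between day and night, but so can unrelated proteins, possibly through the burden of making them. Parental flies bear no such burden. In both cases, an untreated control lets the cargo take credit for the way it was introduced.

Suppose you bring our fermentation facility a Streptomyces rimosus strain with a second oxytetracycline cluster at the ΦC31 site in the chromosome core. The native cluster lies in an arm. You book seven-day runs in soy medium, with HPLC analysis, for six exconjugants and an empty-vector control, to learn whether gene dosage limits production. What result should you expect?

Your control lacks both the extra copy and any cluster in the core, so whatever either contributes will be counted together. Copy number corresponds to the silenced gene or chosen protein, and the new location to the graft's seating or the expression burden. Titer may well rise, but even an exact doubling could overstate the role of dosage. Unlike the fly geneticist, you can't use unrelated cargo as your control, since it would make no oxytetracycline.

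One relocated cluster can yield as much as two copies, or give no gain. Labs' results are mixed and a position effect is unproven, so test your own background. Delete the native cluster, confirm that production stops, and integrate the same construct. Verify a single copy at the intended site, then send us several independent clones with your other strains. If they match the two-copy strain, relocation suffices. If they match the empty-vector control while two copies give more, dosage is supported.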